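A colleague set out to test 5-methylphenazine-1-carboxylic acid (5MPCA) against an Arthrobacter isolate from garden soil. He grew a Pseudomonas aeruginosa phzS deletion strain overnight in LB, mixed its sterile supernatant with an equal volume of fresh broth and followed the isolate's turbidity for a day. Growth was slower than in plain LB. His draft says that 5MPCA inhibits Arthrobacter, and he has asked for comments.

The claim is premature, chiefly because this supernatant may contain very little 5MPCA. Losing PhzS does not reliably make its substrate build up, and other Pseudomonas products or exhausted nutrients could explain the slowdown. Reports from different laboratories conflict, so he should examine his sample by positive-mode LC-MS for m/z 239.0815, allowing 10 ppm.

I recommend repeating the work with E. coli K-12 that constitutively expresses plasmid-borne phzA-G, phzM and phzS carrying a frameshift at nucleotide 998. Most of phzS should remain, as a construct without it is untried. He should culture this overnight in LB, shaking at 30 °C, with selection to sustain yield provided Arthrobacter tolerates it. The centrifuged, filtered medium needs the same LC-MS check.

Adding dithiothreitol to 5 mM immediately before inoculation should raise activity, though he must also titrate it alone. He should compare aerated twofold dilutions, from undiluted downward, with empty-vector, precursor-only and full-pathway filtrates matched for antibiotic and reductant. A producer-specific effect would support inhibition by the mixture of 5MPCA and its pyorubin derivatives.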